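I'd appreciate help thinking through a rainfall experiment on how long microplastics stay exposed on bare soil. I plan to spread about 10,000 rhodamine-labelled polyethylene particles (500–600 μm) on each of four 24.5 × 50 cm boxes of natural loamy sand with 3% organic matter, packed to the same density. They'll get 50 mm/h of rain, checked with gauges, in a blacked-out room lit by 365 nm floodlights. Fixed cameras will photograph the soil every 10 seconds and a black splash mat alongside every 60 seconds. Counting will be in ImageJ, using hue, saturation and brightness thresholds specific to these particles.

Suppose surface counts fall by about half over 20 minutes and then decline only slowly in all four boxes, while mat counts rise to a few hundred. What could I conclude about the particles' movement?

Your cameras count only particles that are both uncovered and fluorescing, so fading under the lamps could in principle look like movement. However, rhodamine absorbs fairly weakly at 365 nm, floodlights are gentle compared with microscope illumination, and half-millimetre particles are bright targets. Bleaching half of them below threshold in 20 minutes is unlikely, especially while those on the mat stay countable.

I would therefore read the decline as real loss from the exposed surface. About 5,000 particles per box disappear during the first 17 mm or so of rain. The mat shows that splash exports some, but a few hundred is under a tenth of that loss, although you should scale it up if the mat covers only part of the perimeter.

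Most of the rest have probably been covered by splashed grains or mixed into the top few millimetres, with the slower phase reflecting surface sealing and a balance between burial and re-exposure. Polyethylene floats, so if water leaves the boxes, sieve that runoff and sample the topsoil to divide the loss between wash-off and burial.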